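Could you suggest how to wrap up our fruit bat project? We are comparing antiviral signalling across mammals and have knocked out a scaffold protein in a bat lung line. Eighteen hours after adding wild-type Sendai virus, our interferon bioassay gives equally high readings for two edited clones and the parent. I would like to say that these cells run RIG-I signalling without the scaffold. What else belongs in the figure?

Most people would add more clones and repeat the infection. That could simply reproduce a false negative, because wild-type Sendai sometimes induces normal interferon even when a supporting component is gone.

Spend the effort on different triggers. Obtain established attenuated Sendai strains defective in C or V, and put them beside your current virus at the same dose and harvest time. Include Newcastle disease virus, plus transfected in vitro-transcribed double-stranded RNA for a condition free of viral proteins. Make this your main panel. The precedent is just one adaptor in mouse fibroblasts, so I cannot predict what bat cells will do.

Next, look beyond total interferon. Check IL-6 and IκBα induction for an NF-κB defect, using qPCR if you lack bat antibodies. Assess IRF7 activation alongside IRF3, and sample IFNα well before eighteen hours too.

If something drops, put the scaffold back, retest with that trigger and check control of viral replication. Rescuable losses with several triggers would outweigh your bioassay result. If nothing drops, your claim is reasonable for this line, though another protein might compensate.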